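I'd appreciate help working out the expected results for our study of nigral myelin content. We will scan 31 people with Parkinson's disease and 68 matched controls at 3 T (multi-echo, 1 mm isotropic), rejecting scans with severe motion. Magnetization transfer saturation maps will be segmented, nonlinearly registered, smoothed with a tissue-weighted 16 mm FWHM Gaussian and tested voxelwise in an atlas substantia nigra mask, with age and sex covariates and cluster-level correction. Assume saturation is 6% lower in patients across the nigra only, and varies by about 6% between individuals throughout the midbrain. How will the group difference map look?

Smoothing replaces each voxel with a weighted average of its neighbourhood, so a small structure keeps only its share of that average. A 16 mm kernel has an effective volume of roughly 5 ml, whereas each nigra is a thin band of roughly 0.5 ml. Tissue weighting limits mixing between tissue classes, but still blends the nigra with unaffected tissue of the same class. Your 6% deficit would shrink to roughly 0.5–1%, depending on segmentation.

Differences between people that extend across the midbrain will largely survive this averaging. With 31 patients and 68 controls, 6% variation gives a standard error of about 1.3%. The expected t value therefore falls from about 4.6 to below 1. Applying the nigral mask afterwards cannot undo the dilution.

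The map will most likely show no significant clusters, with at most a faint, diffuse reduction, despite the real deficit. Make mean saturation within the unsmoothed nigra your primary outcome, checking the outlines in each person. For a voxelwise map, use a kernel of about 2–3 mm.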